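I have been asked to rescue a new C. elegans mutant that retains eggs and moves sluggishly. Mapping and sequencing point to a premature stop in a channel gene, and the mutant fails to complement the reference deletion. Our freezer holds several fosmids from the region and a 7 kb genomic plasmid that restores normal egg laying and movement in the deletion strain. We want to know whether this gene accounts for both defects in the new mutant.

Most people would inject the small plasmid first, so I should check whether anything argues against that. Short constructs fall short when a gene depends on distant regulatory DNA. I would suspect this if a causal noncoding variant mapped outside the gene, or if a compact transgene corrected one phenotype and left another. Then I would begin with overlapping fosmids reaching far out on both sides, since mapping cannot reveal elements that the strains share.

Here the lesion is in coding sequence, and the plasmid already corrects both defects in a deletion strain. It therefore carries enough regulatory DNA for the two things I will score. Fosmids would only add neighboring genes and complicate the interpretation.

I will inject the 7 kb plasmid with a fluorescent marker and establish at least three independent lines, along with marker-only controls. I will score egg retention and movement separately, with at least three assays per line. If both recover only with the plasmid, I will attribute both defects to the channel gene.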